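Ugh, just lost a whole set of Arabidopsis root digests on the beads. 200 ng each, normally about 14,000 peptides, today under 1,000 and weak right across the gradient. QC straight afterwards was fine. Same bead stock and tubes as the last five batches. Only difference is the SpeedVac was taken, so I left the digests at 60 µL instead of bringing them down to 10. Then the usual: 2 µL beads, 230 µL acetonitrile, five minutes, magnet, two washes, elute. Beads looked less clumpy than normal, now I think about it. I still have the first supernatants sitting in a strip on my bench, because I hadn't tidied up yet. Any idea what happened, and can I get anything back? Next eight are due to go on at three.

Keep those supernatants, because your peptides are very probably in them. Your usual mix is 95% acetonitrile, but 230 µL onto 60 µL of digest plus beads gives only 79%, where most peptides stay in solution. That fits the reduced clumping and the good QC.

Cap and label the strip now, and keep the beads and any remaining eluate. There are two ways to recover them:

- I'd wait for the SpeedVac, dry the supernatants, redissolve in 10 µL of water and repeat your normal cleanup with fresh beads. They can wait tightly capped in the freezer.
- Otherwise, move each to a 1.5 mL low-bind tube with fresh beads and add 1 mL of acetonitrile, using some to rinse the strip. That gets you back above 95%.

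Try one first. I'd expect much of the signal back, which would also confirm the cause. If it's still poor, make sure the acetonitrile is neat and put a known digest through the cleanup. If that works, suspect the digestion.

For the three o'clock set:

- If the SpeedVac is free, concentrate to 10 µL as usual. If it isn't and they can wait, freeze them, since this keeps them comparable with your earlier batches.
- If they must go on, use 1.5 mL low-bind tubes with 60 µL of digest, 2 µL of beads and 1.2 mL of acetonitrile. The beads will be more dilute, so mix for about ten minutes and allow longer on the magnet. Wash as usual, and make sure the elution liquid covers the pellet, which may sit higher up the wall.

Save those supernatants too until you've seen the data. Flag the rescued samples as a separate batch for quantification, because extra handling at 200 ng will cost some peptide. It's also worth changing the protocol to read "at least 19 volumes of acetonitrile, counting the bead suspension".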